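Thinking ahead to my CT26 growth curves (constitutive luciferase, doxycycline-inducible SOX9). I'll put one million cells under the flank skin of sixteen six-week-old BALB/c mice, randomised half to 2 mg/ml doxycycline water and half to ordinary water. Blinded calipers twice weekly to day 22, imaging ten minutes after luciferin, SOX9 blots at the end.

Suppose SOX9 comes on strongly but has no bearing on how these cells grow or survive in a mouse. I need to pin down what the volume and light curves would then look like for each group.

Calipers measure total tumour bulk, while light comes from living cells supplied with luciferin, oxygen and ATP. Because luciferase is constitutive, inducing SOX9 shouldn't change the light per cell.

Only one group drinks doxycycline, so could the drug itself slow growth? It can inhibit mitochondrial translation and metalloproteinases, but 2 mg/ml in water gives plasma levels of roughly 1 µg/ml, whereas marked slowing of proliferation usually takes around ten times that. Any small effect on an aggressive million-cell CT26 graft should be buried in the roughly 30–50% variation between mice, with eight per group. I don't expect it to separate the curves.

Volumes should therefore rise together. As rough estimates, tumours will be palpable by days 5–7, reach a few hundred cubic millimetres by day 14, and approach 1,000–1,500 by day 22, with the fastest possibly reaching the humane limit earlier.

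Light should be detectable before the tumours are measurable, then climb by roughly one to two orders of magnitude in both groups. It will be noisier than volume and may flatten late, as necrosis, poor perfusion and tissue absorption reduce the signal from large tumours. Both groups share those effects.

At day 22, I should have overlapping volume curves and overlapping light curves, with the one clear difference on the blot: much stronger SOX9 in the doxycycline tumours.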